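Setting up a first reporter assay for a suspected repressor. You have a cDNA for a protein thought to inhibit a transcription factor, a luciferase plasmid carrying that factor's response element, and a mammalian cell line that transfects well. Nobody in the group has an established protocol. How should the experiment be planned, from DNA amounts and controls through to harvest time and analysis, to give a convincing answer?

Run a dual-luciferase assay with a titration of the repressor against a submaximally activated reporter. First establish that window: stimulate the pathway or cotransfect 5 to 50 ng of transcription factor plasmid, and choose a dose giving about half-maximal activity, ideally at least fivefold over baseline.

Seed 24-well plates to reach about 70% confluence the next day (roughly 100,000 cells per well for HEK293T). Give each well 100 ng firefly reporter, 10 ng TK-Renilla, your chosen activator dose, and 0, 10, 30, 100 or 300 ng repressor. Bring the total to 500 ng with matching empty vector, so promoter competition stays constant. Use master mixes and triplicate wells.

Include untransfected cells for background, reporter without activator, and repressor without activator. For specificity, repeat the titration on a reporter with a mutated or absent response element, and substitute an unrelated protein or inactive mutant for the repressor. A known pathway inhibitor makes a useful positive control.

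Harvest at 24 hours, trying 48 if expression is low. If you use a stimulus, add it around 24 hours and harvest 6 to 16 hours later. Check cell health, lyse in 100 µL passive lysis buffer for 15 minutes, and read 10 to 20 µL in a white plate with room-temperature reagents. Blot parallel wells for both proteins, because reduced expression of the cotransfected factor can masquerade as inhibition.

Subtract background, divide firefly by Renilla, and express results relative to activator plus empty vector. Always inspect raw Renilla too, since a dose-dependent change can create or hide repression. If it shifts more than about twofold, lower the dose or try another normalizer promoter. Repeat on at least three days, and analyze log ratios by ANOVA with day as a block, counting days as your replicates.

A convincing result is dose-dependent repression that spares the control reporter in healthy cells. Confirm it by qPCR of an endogenous target, ideally showing that knocking down the repressor has the opposite effect.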